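A slow response and an absent one look identical until enough time has passed. Human urinary tract lining infected with BK polyomavirus, for example, shows its APOBEC3 defence enzymes at about three weeks, possibly because interferon signalling comes late. Tissue fixed within a week, on a schedule suited to dividing cells, seems not to induce them. Any timetable taken from quick cases can turn a delay into a negative.

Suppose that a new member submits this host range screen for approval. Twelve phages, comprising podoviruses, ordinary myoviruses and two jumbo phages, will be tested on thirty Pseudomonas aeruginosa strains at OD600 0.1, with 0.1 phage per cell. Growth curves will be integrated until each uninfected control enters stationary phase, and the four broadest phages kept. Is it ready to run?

The plan gives unlike candidates one chance, on a timetable that favours the quickest, so lateness will be entered as inability. Closing the integral corresponds to fixing the tissue, since nothing afterwards counts. Certain jumbo phages lyse cultures only after the control has plateaued, and would be discarded here however many strains they cover. Unlike fixed tissue, a plate can be read repeatedly, so one longer run gives both breadth and speed. Amend the plan as follows.

1. Read every 15 minutes, and integrate every curve over 0–24 hours.
2. Divide each infected area by its same-strain control area.
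3. Score ratios below 0.8 as susceptible, after checking that controls vary less than that.
4. Report separately when the cumulative ratio first falls below 0.8, and retain late lysers that add coverage.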